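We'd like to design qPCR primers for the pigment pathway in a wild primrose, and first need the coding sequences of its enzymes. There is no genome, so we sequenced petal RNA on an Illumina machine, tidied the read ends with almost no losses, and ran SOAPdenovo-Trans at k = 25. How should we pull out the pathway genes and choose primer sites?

Your transcripts were pieced together from short, imperfect reads, and assemblers differ in how much noise they tolerate. Unlike Trinity, SOAPdenovo-Trans at your setting can miss half its recoverable conserved genes after light trimming, so your targets may be missing too.

Rebuild first. Use Rcorrector, followed by Trimmomatic adapter clipping with SLIDINGWINDOW:4:15 and MINLEN:30, letting a quarter of the reads go if necessary. Try k = 21, multiple k-mers and Trinity. None always wins, so compare BUSCO completeness, including your original. Then search the best assembly with known pathway proteins and place primers in gene-specific regions.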